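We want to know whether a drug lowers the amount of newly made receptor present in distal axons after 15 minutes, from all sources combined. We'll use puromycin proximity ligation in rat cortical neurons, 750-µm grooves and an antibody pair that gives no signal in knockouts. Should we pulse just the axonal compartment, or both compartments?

Most people would first question specificity, but your knockouts answer that.

The subtler issue is that a label may be found somewhere other than its origin, as when natural killer cells acquire CD3 from T cells and get misclassified. Likewise, somatic puromycin alone can produce axonal puncta across your grooves in 15 minutes, inflating estimates of local synthesis.

That only misleads if you assign a birthplace. You want all the new receptor present, so any that arrives from cell bodies belongs in your count, and an axon-only pulse would miss it.

Pulse both compartments identically for drug and vehicle, and fix immediately. Compare puncta per tubulin-positive area at matched distances, and report the result as newly synthesised receptor detected in axons.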